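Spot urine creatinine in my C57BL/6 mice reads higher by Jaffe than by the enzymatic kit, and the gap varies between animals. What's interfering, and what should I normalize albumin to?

The extra signal comes from noncreatinine chromogens that react with alkaline picrate, so normalize albumin to the enzymatic creatinine. Jaffe overestimation is worst in mouse plasma, but affects urine too. Known contributors include ketones and ketoacids, ascorbate, glucose and protein, and you are unlikely to find a single culprit. Their concentrations relative to creatinine vary with feeding and metabolic state, which explains the variable gap and rules out a fixed correction factor.

If the mice are fasted or diabetic, suspect ketones or glucose first, and dipstick the samples with the largest gaps. Food or fecal contamination is also worth considering if you collect from a cage surface. Less often, the enzymatic result is low because ascorbate interferes with peroxide detection, so check whether your kit includes ascorbate oxidase.

To validate the kit, take about six urines spanning small and large gaps, run them at 1:10, 1:20 and 1:40, and spike an aliquot of each with creatinine. Agreement across dilutions and roughly 90 to 110% recovery argue against suppression. Jaffe can pass both tests while still reading high, because its interference is additive. If the enzymatic assay fails, dilute further or send samples for LC-MS/MS or HPLC.

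For the next collection, catch urine on clean Parafilm at the same time of day, spin out debris and freeze aliquots at minus 80 °C. Measure albumin with a mouse-specific ELISA and report micrograms per milligram of creatinine, ideally averaging two or three days per animal. Avoid normalizing to total protein, which is dominated by major urinary proteins, especially in males. If your groups differ substantially in muscle mass or have rapidly changing kidney function, confirm the result with 24-hour albumin excretion.

Your earlier Jaffe-based ratios will be underestimates, so rerun stored aliquots enzymatically before combining cohorts.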